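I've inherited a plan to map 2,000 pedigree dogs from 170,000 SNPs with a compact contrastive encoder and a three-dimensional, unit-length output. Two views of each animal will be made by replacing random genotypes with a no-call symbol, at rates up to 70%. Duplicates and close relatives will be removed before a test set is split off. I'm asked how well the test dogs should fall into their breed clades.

Leakage through littermates is the obvious objection, but close kin will be gone before the split.

I'm more interested in the fact that the network is never misled. Each input is either correct or openly absent. Under those terms, the easiest way to reunite two views is probably to treat the remaining values as a serial number, a skill that transfers poorly to anything unseen.

Our no-call symbol marks the absences, and a dog's remaining genotypes supply the number. So I predict recognisable clades, but too many test dogs in the wrong ones, which we might blame on having only three dimensions. I can't get the size from this untested argument. The working expectation for distinct breeds with this sort of encoder, on narrow evidence, is that masking alone gives about four times the error of allele flipping, and that raising the masking rate doesn't repair it.

I'll send that forecast with an amendment making flipping our principal augmentation. Every view gets a flip probability drawn uniformly from roughly zero to 0.99, however unnatural that looks. Selected homozygotes become heterozygotes, and selected heterozygotes become either homozygote by a coin toss. No-calls go in last, at their own random rate, as an extra.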